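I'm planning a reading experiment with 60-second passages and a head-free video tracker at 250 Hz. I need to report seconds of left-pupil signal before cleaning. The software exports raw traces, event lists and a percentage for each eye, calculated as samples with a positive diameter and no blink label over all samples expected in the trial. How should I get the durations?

The tempting shortcut is to turn a ready-made percentage into time, and its safety depends on what gets credited as success. If some empty samples are exempt from penalty, outages can shelter under that exemption. This happens with SMI's tracking ratio, which doesn't penalise blinks and apparently lets them last indefinitely. Its users have to check coverage and blink lengths themselves.

Your formula has no such exemption. A twenty-second dropout costs twenty seconds whether or not it is called a blink, and the right eye can't mask a loss in the left. Just multiply the left eye's percentage by the trial length, so that 90% gives 54 seconds, and report that as measured time.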